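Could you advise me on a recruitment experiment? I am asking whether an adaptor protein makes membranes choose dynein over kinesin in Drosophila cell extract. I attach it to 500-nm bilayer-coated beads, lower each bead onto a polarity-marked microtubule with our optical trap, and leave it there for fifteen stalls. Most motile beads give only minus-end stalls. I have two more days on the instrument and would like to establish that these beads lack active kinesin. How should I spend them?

Stalls recorded in one orientation report only the motors engaged there, even on a fluid membrane. Kinesin could be sitting elsewhere, so spend both days retesting beads. After a few stalls, lift each clear of the microtubule and coverslip, shutter the laser while it tumbles in view, then retrap it and test it on that microtubule again. Your sample size per bead is its number of active placements, n. If beads with both motors go plus-ward with probability p, independent placements miss kinesin with probability (1−p)ⁿ. At p = 0.2, fourteen bring that below 5%.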